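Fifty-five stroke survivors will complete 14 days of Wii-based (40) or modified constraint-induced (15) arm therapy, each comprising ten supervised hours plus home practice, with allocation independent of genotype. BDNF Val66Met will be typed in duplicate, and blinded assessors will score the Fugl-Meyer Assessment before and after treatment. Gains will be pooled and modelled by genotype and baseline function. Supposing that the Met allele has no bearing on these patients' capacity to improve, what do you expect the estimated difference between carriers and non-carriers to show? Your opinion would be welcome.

The estimated difference should lie near zero, with a confidence interval that will probably include zero. Pooling two therapies could undo this if one worked better and carriers were concentrated in it, as could carriers starting nearer the Fugl-Meyer ceiling. However, allocation is independent of genotype, supervised hours are equal, and baseline function is in the model, so any therapy imbalance would be chance and could favour either group. With roughly 20 carriers, assuming mainly European ancestry, sampling error might shift the estimate by a point or two. The straightforward expectation holds, and carriers and non-carriers should show similar gains.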